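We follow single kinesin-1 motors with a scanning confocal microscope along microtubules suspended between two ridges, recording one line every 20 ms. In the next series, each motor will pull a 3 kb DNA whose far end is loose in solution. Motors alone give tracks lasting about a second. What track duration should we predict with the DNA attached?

Most people would calculate the drag, find it negligible, and predict one second. But tracks end at escape, and slowly diffusing DNA keeps a detached motor nearby, where it can rebind between scans. If a fraction p of would-be escapes is rescued, each track joins 1 + p + p² + … runs on average. With brief gaps and unchanged detachment rates, τ_cargo = τ_bare/(1 − p). Taking p near one third, plan for roughly 1.5 seconds. Evidence is limited and rebinding is inferred, so measure bare motors alongside. A taut tether would instead expose detachments as backward slips.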